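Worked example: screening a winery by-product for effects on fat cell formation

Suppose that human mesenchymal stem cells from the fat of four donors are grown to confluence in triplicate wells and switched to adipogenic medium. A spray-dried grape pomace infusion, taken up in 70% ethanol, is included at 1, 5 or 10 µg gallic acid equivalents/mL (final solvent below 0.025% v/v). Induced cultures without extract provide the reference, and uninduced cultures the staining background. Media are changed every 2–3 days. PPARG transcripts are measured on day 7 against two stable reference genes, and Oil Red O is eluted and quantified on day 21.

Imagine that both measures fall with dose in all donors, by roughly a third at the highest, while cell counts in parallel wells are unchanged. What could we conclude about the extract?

The obvious reading is that the extract inhibits fat cell formation. PPARG, which encodes the main regulator of adipogenesis, is lower on day 7, and stored lipid is lower two weeks later. Both follow the dose in all four donors, and the unchanged counts show that the weaker staining is not due to having fewer cells.

The reference cultures received no ethanol, however, and the solvent may rise along with the dose. Could it be responsible? Even if the whole 0.025% were ethanol, that would be roughly 4 mM, and with a 70% stock it is nearer 3 mM. Some of that will evaporate between feeds. Appreciable effects on differentiation or oxidative stress generally take tens of millimolar, and this exposure is less than a quarter of the 0.1% routinely used as a vehicle. To explain the result, that trace would have to cut both PPARG expression and lipid storage by a third in cells from four different people, which is implausible. A matched vehicle control would be tidy in a later run, but its absence does not undermine this one.

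The straightforward reading therefore holds. Over 1–10 µg gallic acid equivalents/mL, the extract reduces adipogenic differentiation of cultured human adipose-derived stem cells in a dose-dependent way, by about a third at the highest dose, without reducing cell number.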